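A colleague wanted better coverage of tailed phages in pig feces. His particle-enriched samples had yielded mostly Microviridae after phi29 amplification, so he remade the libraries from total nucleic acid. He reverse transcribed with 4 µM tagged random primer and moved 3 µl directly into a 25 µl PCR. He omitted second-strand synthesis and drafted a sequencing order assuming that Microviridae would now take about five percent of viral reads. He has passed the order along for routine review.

The five percent assumption should be replaced before this order goes out, because it could be more than tenfold too low. He should provisionally budget for each pig's previous Microviridae share, or a little more.

Omitting second-strand synthesis does not exclude single-stranded DNA from this kind of single-primer amplification. Reverse transcriptase can copy it, and his PCR contained up to 4 µM × 3/25 = 0.48 µM leftover tagged primer, which could tag the other end. Tailed phage genomes, being double-stranded, may have stayed largely closed during the first priming step.

That explanation is unproven. The expectation also comes from human stool, where labs disagree, so it needs checking in pigs. He should sequence a few libraries shallowly, map them to his assemblies plus a gut virus catalog, and compare each animal with itself. Dividing the tailed phage reads he needs by their observed fraction of all reads then gives the depth to order.

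If Microviridae persist, he should not declare their dominance real without quantitative PCR on unamplified extract.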